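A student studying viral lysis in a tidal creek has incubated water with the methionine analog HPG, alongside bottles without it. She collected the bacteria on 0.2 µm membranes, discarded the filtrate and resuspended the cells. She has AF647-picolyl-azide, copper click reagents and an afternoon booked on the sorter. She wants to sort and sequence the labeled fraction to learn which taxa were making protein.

Click the samples and controls for the usual 30 minutes.

**1. Which fact settles the reaction time?**

She kept the cells and discarded the free viruses. An active bacterium holds far more new protein than a virion, so a standard reaction usually makes it bright enough to sort.

**2. When might half an hour fall short?**

It might if she were sorting virions from the filtrate. They sit near a cytometer's detection limit, where modest labeling disappears into noise. She would then start with six hours under argon, using only 0.1 µM dye and ample copper, THPTA, ascorbate and aminoguanidine. Her bacteria give her no reason to do that.

**3. How should she finish?**

She should wash away the reagents, counterstain the DNA and plot AF647 against side scatter. The identically clicked no-HPG cells set the threshold and reveal chlorophyll fluorescence, which overlaps AF647. She can then sort events above that threshold, confirm both stains by microscopy and sequence as planned.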